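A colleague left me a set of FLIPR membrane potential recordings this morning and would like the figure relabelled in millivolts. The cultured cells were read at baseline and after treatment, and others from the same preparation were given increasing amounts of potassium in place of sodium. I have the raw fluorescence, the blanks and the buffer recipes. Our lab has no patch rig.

My first thought is to give each buffer a Goldman-Hodgkin-Katz voltage, but I would be guessing the permeabilities. Too much sodium or chloride permeability would squeeze the voltage range and shrink every treatment effect, while still giving a handsome curve.

I will use a Nernst fit instead. After subtracting blanks, I will plot ln(F/F0), the log of plateau over baseline, against ln(K/Kr), where Kr is baseline potassium. Only points above 10 mM belong in the line, and its intercept stays free. The slope is the size of the dye's apparent charge, |z|, and at 22°C each response becomes (25.4 mV/|z|) × ln(F/F0).

Can I believe it? Agreement with voltage clamp to around 10% is possible, but only where potassium controls the potential, and even HEK cells can fail that condition. I want |z| near 0.7, though that benchmark has little clamp evidence behind it. Reaching 1 would suggest my millivolts are too small. Falling well short of 0.6 could mean weak depolarisation and millivolts at least double the truth. In that case I must borrow a rig and verify before relabelling.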